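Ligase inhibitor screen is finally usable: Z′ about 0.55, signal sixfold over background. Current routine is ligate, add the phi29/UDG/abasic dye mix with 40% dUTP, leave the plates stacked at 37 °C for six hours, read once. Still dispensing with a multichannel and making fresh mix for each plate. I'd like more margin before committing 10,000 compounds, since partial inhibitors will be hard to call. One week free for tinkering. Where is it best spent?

Spend it first on checking that signal tracks ligase activity, then on reducing scatter. Sixfold is workable, but if ligation or the six-hour amplification reaches a plateau, a half-inhibited well can look uninhibited despite a good Z′.

- On days one and two, run twofold ligase dilutions and read the amplification every 15 minutes for the full six hours. Cross these with 0, 0.5, 1, 2, 10 and 40% dUTP, keeping dUTP plus dTTP constant. High fractions lead early, but around 1% may be brighter by six hours, possibly because crowded dyes quench each other. Choose conditions that ligate roughly 20 to 30% of the substrate, then the fraction and read time with the best separation where half the ligase gives about half the net signal.
- On day three, tackle temperature. Stacked plates warm unevenly, so seal, spin and incubate them in a single layer. Try 30 °C too, where phi29 is more stable.
- On day four, make one mix for the whole run, keep it on ice and check that it lasts from first plate to last. Borrow a dispenser if you can, or reverse pipette. Stop ligation at a fixed time, for example with heat.
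- On day five, run three plates with interleaved full, half and no-ligase wells at your screening DMSO concentration. Aim for Z′ near 0.7 with the half-ligase wells clearly separated.

If the margin stays narrow, use a lenient cutoff and retest hits in triplicate. Either way, counterscreen hits on preligated circles to catch quenchers and phi29 or UDG inhibitors.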